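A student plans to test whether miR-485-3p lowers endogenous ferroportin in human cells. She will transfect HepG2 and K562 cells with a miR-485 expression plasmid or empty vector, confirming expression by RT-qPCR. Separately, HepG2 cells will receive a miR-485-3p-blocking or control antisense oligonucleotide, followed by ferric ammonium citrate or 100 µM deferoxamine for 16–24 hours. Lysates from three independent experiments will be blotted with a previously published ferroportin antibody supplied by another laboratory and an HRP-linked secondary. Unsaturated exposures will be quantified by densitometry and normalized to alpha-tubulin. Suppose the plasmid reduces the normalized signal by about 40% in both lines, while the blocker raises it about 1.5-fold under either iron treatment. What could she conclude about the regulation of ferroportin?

Let's start with what makes the signal. HRP reports whatever the primary antibody binds at that position, and we divide that by tubulin. Ferroportin is an awkward membrane protein that can aggregate on boiling, so we should ask whether the band could be something else.

If it were an unrelated protein, we would usually expect no response to either manipulation. To fool us, it would have to fall with the plasmid in two cell lines and also rise when endogenous miR-485-3p is blocked. That is possible, but an unlikely coincidence for a band of the expected size. Her samples also offer a check, since ferroportin should be stronger with iron than with deferoxamine when run on the same blot.

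Could the denominator be moving instead? Tubulin would have to rise about 1.7-fold with the plasmid and fall by a third with the blocker, which would be conspicuous at equal protein loading. Deferoxamine can slow growth, but blocker and control receive the same treatment, and the effect also appears with added iron.

We might also wonder about miR-485-5p, which the precursor plasmid can produce. It could contribute to the 40% reduction, but it would not explain the opposite response to a blocker directed at the 3p strand.

She can reasonably conclude that miR-485-3p negatively regulates endogenous ferroportin protein. Overexpressing miR-485 lowers it in HepG2 and K562 cells, and the endogenous 3p strand restrains it in HepG2 cells under both iron loading and depletion. Claiming direct targeting would take a 3′ UTR reporter with the binding site mutated, and claiming altered iron export would take a functional measurement.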